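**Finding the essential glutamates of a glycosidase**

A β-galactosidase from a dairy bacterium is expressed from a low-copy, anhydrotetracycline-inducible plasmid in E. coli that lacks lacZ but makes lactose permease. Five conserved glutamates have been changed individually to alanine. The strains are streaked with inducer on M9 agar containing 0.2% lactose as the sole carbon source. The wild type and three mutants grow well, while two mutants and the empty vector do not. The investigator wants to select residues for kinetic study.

Induction can hide a catalytic defect when cells need only traces of the product. In biotin synthesis, for example, an overproduced enzyme with very little activity may satisfy the cell, so mutants are best scored at basal expression. Here, however, lactose supplies all of the carbon and energy. Each new cell requires on the order of a billion cleavage events, and a trace of residual activity is very unlikely to sustain good growth. The induced plates can be read in the ordinary way. Withholding inducer might simply starve the wild type.

The work proceeds as follows.

1. Sequence each construct to confirm that it carries only the intended substitution.
2. Restreak independent transformants on the same lactose medium with antibiotic and the usual inducer concentration. Include the wild type and empty vector on each plate.
3. Streak the same strains on M9 with 0.2% glycerol, antibiotic and inducer. Growth here shows that the cells are viable and tolerate expression of the protein.
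4. Score the lactose plates once the wild type has formed good colonies. Mutants that grow on glycerol but fail on lactose are the catalytic candidates. Those that grow well on lactose retain substantial activity, although modest defects remain possible.
5. Examine soluble extracts by gel electrophoresis or immunoblotting. A protein that is degraded or insoluble will fail regardless of the residue's role in catalysis.
6. Purify the candidates, check their folding, and measure initial rates with a substrate such as ONPG at several enzyme concentrations, using the wild type as the reference.

If these checks hold, the two glutamates whose replacement prevents growth are the right choices for detailed kinetics, and the other three can be set aside. Growth alone cannot say whether a residue acts as a nucleophile, transfers a proton or binds the substrate. Those assignments require the biochemical work.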